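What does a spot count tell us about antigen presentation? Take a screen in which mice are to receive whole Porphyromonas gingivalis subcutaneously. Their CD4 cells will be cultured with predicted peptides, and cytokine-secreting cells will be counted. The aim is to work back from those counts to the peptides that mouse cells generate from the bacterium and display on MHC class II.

Start from what produces a signal:

spots above background ≈ cells plated × fraction specific for the peptide × fraction of those that secrete.

After bacterial injection, the middle term depends on both natural presentation and sufficient expansion. A blank cannot tell us which was lacking. With P. gingivalis, this design can indeed miss a presented epitope, although that is known from just one case lacking a priming control. Weak priming or a widely divided response might explain it.

We therefore raise the middle term directly, by immunizing with peptides at 100 µg each plus 25 µg LPS in incomplete Freund's adjuvant.

Peptide recall now demonstrates expansion, but free peptide can bypass processing. Bacterial proteins generally require uptake and cleavage, so offering killed bacteria to the same expanded population supplies the missing test.

The design follows. Prime with peptides, collect CD4 cells on day 12, and recall in parallel with peptides (25 µg/ml each) and killed bacteria (1 × 10^8 CFU equivalents). Advance candidates for which both responses exceed those of adjuvant-only mice.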